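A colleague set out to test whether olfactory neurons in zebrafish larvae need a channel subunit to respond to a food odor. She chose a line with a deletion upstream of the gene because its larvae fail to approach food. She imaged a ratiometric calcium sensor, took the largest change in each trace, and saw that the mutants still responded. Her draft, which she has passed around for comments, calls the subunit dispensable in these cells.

Traces like these can arise when an upstream deletion silences a gene in some neurons while sparing expression in others. Behavior fails, yet the imaged cell may retain the protein. Taking the maximum then conceals any loss of smaller response components.

The conclusion therefore needs a coding null, confirmed by sequencing and imaged beside the present line with the same sensor. C. elegans shows how much this can matter. AFD neurons respond to CO2 in both tax-2(p694) and tax-2(ot25), but the promoter allele strengthens the late rise that the null eliminates.

She should mark out phases on wild-type traces and compute (Rf − R0)/R0 for each, where R0 is the preceding baseline ratio and Rf is the ratio during that phase. Only phases persisting in the null support her claim.

She should also measure resting fluorescence, since a null can weaken the sensor's promoter, as happens with worm gcy-8. Faint larvae should be kept, genotyped, and given longer exposures alongside matched controls. A flat trace counts only if a normal response would have exceeded its noise.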